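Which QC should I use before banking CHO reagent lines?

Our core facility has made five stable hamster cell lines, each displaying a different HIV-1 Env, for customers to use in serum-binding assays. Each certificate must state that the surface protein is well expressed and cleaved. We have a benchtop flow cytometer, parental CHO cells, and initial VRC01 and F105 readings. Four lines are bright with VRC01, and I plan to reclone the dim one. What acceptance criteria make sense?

Most facilities would specify a minimum VRC01 signal and VRC01/F105 ratio. That can fail a good line twice, once for expression and once for cleavage. On some Envs, the glycan at residue 197 restricts the CD4 binding site enough to leave both stains near baseline, even though VRC01 neutralizes the isolate. Recloning won't fix that, so qualify the lines this way first.

1. Base the expression criterion on 2G12 and PGT121. This is the crucial change, since they bind elsewhere and are little affected by cleavage. Run both to cover missing epitopes.
2. Collect titration curves for PGT151 and PGT145, plus the non-neutralizing antibodies F105, b6 and 39F. PG9 can't stand in for PGT145 because it may not distinguish uncleaved protein.
3. Subtract parental-cell fluorescence from every stain, and divide each result by the corrected expression signal. Set acceptance limits with known cleaved and uncleaved Envs in CHO cells, using the same denominator antibody.
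4. Provisionally pass lines with strong PGT151 and weak non-neutralizing staining, listing VRC01 for information only. Fail those with strong non-neutralizing staining. Mark expressing lines with neither as pending. Don't require PGT145, whose epitope some cleaved Envs lack.
5. Check passed and pending Envs against cleavage-defective versions of themselves. Those versions should express equally but bind more non-neutralizing antibody, though the difference may be small.
6. Before certifying, immunoprecipitate Env from plasma membranes with a cleavage-independent antibody that binds it. You want gp120 and little gp160, with an uncleaved control on the blot. Soluble CD4 shedding is corroborative but doesn't quantify cleavage.

If customers need VRC01 binding on a cleaved but dim Env bearing that glycan, try a separately labeled N197D version. Confirm that it retains quaternary epitopes and low 17b staining.

This approach rests on limited clade B evidence, so use your blots to check that the limits hold in your cells.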